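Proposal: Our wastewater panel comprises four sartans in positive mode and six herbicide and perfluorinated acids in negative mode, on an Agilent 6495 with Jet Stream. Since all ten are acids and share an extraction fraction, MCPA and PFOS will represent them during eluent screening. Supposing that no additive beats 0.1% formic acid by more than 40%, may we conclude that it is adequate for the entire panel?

Review: Two compounds are being asked to speak for others on the strength of a shared label. Stand-ins are informative only if they match in the property being tested, and behaving alike during extraction doesn't establish behaving alike in an ion source. A flat result for MCPA and PFOS would invite the authors to dismiss additives altogether, at a possible cost of nine tenths of their sartan signal.

On this source, those two classes differ by just 20–40% between formic acid and 1 mM ammonium fluoride, yet fluoride increases most sartans' [M+H]+ response approximately tenfold. The reason is unknown and the evidence limited, so screen all four sartans directly. Use replicate 2 µL injections at 5–10 ng/mL, with broad windows and thorough flushing between additives. Report the gains individually, and choose the eluent for the compounds that change most.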